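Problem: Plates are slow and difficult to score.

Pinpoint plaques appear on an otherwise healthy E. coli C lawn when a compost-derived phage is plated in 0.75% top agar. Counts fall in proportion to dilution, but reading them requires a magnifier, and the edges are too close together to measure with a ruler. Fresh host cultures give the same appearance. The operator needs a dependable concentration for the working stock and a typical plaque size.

Likely cause: The overlay may be too firm. Top agar in the customary 0.5–0.75% range can shrink plaques and make a titer read several times too low. Proportional counts do not rule this out, since the same fraction can be missed at every dilution.

Remedy: Prepare ordinary bacteriological agar at 3 g per liter of broth (0.3%) and pour it over 1.5% bottom agar. Do not assume that agarose will do better because it is purer. At the same low concentration, its plaques can be half as wide or smaller, and less numerous. Its stronger gel is thought to impede phage spread.

These effects have not been established across many phages, so verify the fix as follows.

1. Make overlays at 0.2%, 0.3% and 0.5% agar. If the isolate is a jumbo phage, with a genome above 200 kb, also include about 0.15% agarose, which can help with that group.
2. Plate the same dilution series in each, in duplicate. Match host density, incubation and overlay volume. Use 10 mL per plate, as a thinner layer may respond differently.
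3. Leave the plates level for 30 minutes at roughly 20 °C, giving the softest extra time. Keep lids uppermost during incubation if slipping is possible.
4. Take photographs with a ruler in view and measure plaques that touch no others.
5. Multiply the milliliters plated by the dilution, such as 10⁻⁷, and divide the count by that product to obtain PFU/mL.
6. Complete three independent trials, then compare log titers. The decisive sign is that softer agar no longer raises the count. This marks your best recovery, although some infectious particles may still go undetected.
7. From that plateau, select the softest gel that sets consistently without plaques merging. Usually 0.3% suits routine titering, while 0.2% with sparser plaques suits work where size matters most.

Prevention: Write the chosen recipe into the protocol, and avoid direct comparisons with titers or diameters from the old overlay.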